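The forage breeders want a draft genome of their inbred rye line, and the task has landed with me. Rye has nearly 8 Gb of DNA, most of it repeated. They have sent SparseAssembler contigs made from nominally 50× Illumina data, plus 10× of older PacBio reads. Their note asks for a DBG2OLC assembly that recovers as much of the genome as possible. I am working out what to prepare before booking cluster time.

Their request tempts me to use every contig, but fewer could well recover more. The contigs are there to show which long reads belong together. Rye's collapsed repeats would connect reads from different chromosomes, while tiny or barely covered contigs would contribute little reliable information. Removing an anchor does not remove its sequence from the long reads.

My first job is therefore a depth-by-length plot. I won't centre anything on 50×, since trimming and k-mer counting both lower the reported depth. If the long contigs settle around 28, say, I will keep those between 14 and 42 that exceed 300 bp, then adjust to fit the visible band. I should warn the breeders that most contigs, and perhaps 40% of contig sequence, may be set aside.

The evidence for this is slim and may not carry over to cereals, so I will book two runs differing only in the filter, each with `LD 0`. I want N50 and total length to rise together, backed by good BUSCO recovery and unimodal mapped depth. Either draft will probably miss many repeats.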